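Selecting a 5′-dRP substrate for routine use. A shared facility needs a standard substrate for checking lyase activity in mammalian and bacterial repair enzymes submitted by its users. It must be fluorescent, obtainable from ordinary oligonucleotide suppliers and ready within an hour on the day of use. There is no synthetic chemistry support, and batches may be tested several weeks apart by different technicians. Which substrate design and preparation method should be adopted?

Use a uracil-containing nicked duplex and generate the dRP fresh with uracil-DNA glycosylase (UDG). Order a roughly 20-mer with a 5′ phosphate, 5′-terminal deoxyuridine and 3′ FAM, plus an upstream strand and template. Every template base should be paired, with the deoxyuridine dangling as an extra residue. The phosphate is essential for efficient excision. Anneal at 1:1.5:1.2, respectively, and freeze single-use aliquots.

On the day, treat 10 pmol with 1 unit of UDG for 15 minutes at 37 °C in HEPES, pH 7.5. Keep it on ice and use promptly, avoiding Tris because amines accelerate dRP loss.

Stop assays with fresh 100 mM sodium borohydride for 30 minutes on ice, then resolve on 20% urea PAGE. Include no-enzyme and Pol β controls to compare batches.

Internal uracil treated with UDG and endonuclease IV works for Pol β, but adds another enzyme to standardise. It also leaves a one-nucleotide gap, on which B. subtilis LigD can look inactive unless given Mn²⁺ and the templated nucleotide to fill it.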